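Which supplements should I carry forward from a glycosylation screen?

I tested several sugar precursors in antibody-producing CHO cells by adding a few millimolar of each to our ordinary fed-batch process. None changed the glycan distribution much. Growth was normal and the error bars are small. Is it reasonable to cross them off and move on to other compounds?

Best answer: First rerun them with each sugar taking the place of some glucose at every feed. Galactose and fucose can appear useless as small extras yet work as a large share of the sugar supply.

For a normal glucose dose S, feed f × S of precursor plus (1 − f) × S of glucose by mass. Double f stepwise from about 0.08 to 0.67 for fucose, or 0.10 to 0.83 for galactose, watching titer and residual glucose.

Success varies by lab, and ratio, dose and timing remain confounded. Compare against both glucose alone and the same precursor schedule with full glucose.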